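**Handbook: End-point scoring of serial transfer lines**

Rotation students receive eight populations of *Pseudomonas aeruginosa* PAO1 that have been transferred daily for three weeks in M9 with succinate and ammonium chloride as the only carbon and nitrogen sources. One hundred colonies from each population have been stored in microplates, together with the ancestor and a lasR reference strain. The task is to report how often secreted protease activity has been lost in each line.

A milk halo mainly reports the endoprotease LasB. When populations live on casein, that leaves a gap, because rpoS mutants keep their halos while exploiting an aminopeptidase secreted by others. Such populations need an added screen for growth on N-acetyl-L-glutamate as the sole nitrogen source. These lines grew on succinate and ammonium, which require no extracellular digestion, so there was no shared proteolysis to exploit. Ordinary milk scoring answers the question.

1. Revive the isolates and use fresh colonies, so that inoculum age does not distort clearing.
2. Patch them onto quarter-strength LB agar with 4% skim milk. Include the ancestor and the lasR strain on each plate to show normal and deficient clearing.
3. Read all plates after 18 hours at 37°C, because halos keep widening with time.
4. Repeat any patch that grew badly, since poor growth can resemble enzyme loss.
5. Divide halo-negative isolates by the total scored for each line. Report this as the protease-deficient fraction, since loss of the enzyme in this medium does not imply cheating.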